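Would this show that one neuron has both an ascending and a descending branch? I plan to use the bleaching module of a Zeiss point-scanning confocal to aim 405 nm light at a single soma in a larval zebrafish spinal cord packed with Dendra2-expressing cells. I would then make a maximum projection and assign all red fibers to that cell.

Not by itself. The 405 nm beam can convert cells above and below yours, so the branches could belong to different neurons. Simultaneous 473 nm (2–4 µW) and 635 nm (1–2 mW) light, measured at the sample, can mark one spinal neuron on an unmodified FV1200 with a 60x NA 1.30 silicone objective. Your instrument needs checking, so match that setup as closely as possible. Convert several spare cells each way, at your working depth and to equal, unsaturated red brightness. Compare side views, and switch if only blue plus red leaves neighbors clean.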